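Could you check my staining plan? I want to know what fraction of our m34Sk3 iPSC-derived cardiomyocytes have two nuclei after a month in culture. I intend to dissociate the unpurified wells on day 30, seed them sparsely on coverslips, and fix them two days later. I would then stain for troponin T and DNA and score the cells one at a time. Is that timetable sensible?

Yes, it suits your question. The age at which these cultures are dissociated matters when they must afterwards conduct as a sheet. Unpurified m34Sk3 cells replated on day 21 or later form clusters that carry waves slowly and unevenly, so for a mapping experiment I would have you move them by day 18. You are counting nuclei in separate cells, and conduction between neighbours has no bearing on that number.

Dissociate gently and check under the microscope that the suspension is mostly single cells. Seed coated coverslips at two low densities, so that at least one gives clear cell outlines. After staining, choose fields by a fixed pattern and score only troponin-positive cells whose whole boundary you can see. Take most care over touching cells, since two neighbours with one nucleus each can pass for a binucleated cell. A membrane stain will help you separate them.

Divide the number of binucleated cardiomyocytes by the total scored, separately for each differentiation. Go ahead with dissociation on day 30 and fixation on day 32.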